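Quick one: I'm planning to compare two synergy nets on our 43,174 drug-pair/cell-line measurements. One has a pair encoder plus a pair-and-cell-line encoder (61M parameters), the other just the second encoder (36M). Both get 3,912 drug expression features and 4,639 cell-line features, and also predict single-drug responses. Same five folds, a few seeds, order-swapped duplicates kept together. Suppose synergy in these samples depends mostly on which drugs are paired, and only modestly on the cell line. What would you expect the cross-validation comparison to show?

I start with what each network can know. The pair-and-cell-line encoder already receives all the drug features, so the separate pair encoder adds no information. It offers a more direct route to a representation that ignores the cell line. That suits synergy driven mostly by the pair, but the smaller network can also learn to downweight the cell-line inputs.

Next I wonder whether ordinary cross-validation fits these data. It treats rows as independent examples, whereas these rows share drug pairs. Keeping swapped duplicates together prevents exact repeats from crossing folds, but a test pair will usually still appear in training with other cell lines. When pair identity explains most of the variation, both networks can do well by learning each pair's typical synergy. That leaves the comparison fair and narrows the likely gap, with the scores describing how well they fill in missing cell lines for known pairs.

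I also have to consider whether 61 million parameters would beat 36 million through size alone. For that to matter much, the smaller model would need to be short of capacity. It already has over 800 parameters per measurement, and the dominant pattern is fairly simple, so I doubt that it is. Extra width could slightly change optimisation, which makes a widened single-encoder model useful if I wanted to attribute a small gain specifically to architecture.

I would expect both networks to score well and finish close together, with the two-encoder model probably slightly ahead. My rough guess is a gain of zero to a few hundredths in correlation, possibly comparable to the variation between seeds. I would also expect a baseline using each pair's training mean to come fairly close to both. The planned comparison is reasonable, though any claim about unseen combinations would need whole pairs held out.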